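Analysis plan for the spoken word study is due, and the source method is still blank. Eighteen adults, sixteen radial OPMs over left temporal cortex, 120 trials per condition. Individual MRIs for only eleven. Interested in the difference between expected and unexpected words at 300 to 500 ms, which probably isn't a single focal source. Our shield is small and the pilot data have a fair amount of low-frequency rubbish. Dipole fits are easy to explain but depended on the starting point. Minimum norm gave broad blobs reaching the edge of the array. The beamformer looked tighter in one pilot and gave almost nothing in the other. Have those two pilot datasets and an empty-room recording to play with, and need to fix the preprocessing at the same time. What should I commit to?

Commit to minimum norm with one predefined left temporal region. It suits an extended source and is less fragile than your alternatives, though this array won't support precise localisation.

1. Filter at 0.1 to 30 Hz, drop bad channels and regress out references if available. Raise the high-pass to 0.3 Hz at most, since higher cutoffs distort slow responses.
2. Provisionally apply first-order homogeneous field correction to the data and forward model. It removes considerable signal from a single patch, but can remove even more interference. Projecting out one or two empty-room components is the alternative. Record empty-room data every session.
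3. Epoch from −200 to 800 ms, subtract the baseline and reject trials at a fixed threshold.
4. Use single-shell models from the eleven MRIs and a template scaled to head shape for the other seven.
5. Use one inverse for both conditions, with shrinkage baseline covariance (rank 13 for sixteen channels after field correction), loose orientation 0.2 and an assumed SNR of 3.
6. Compare mean regional activity at 300 to 500 ms with a paired test, matching trial counts. Add a sensor-level cluster test and an analysis of the MRI subgroup as checks.

Before submitting, add a simulated extended temporal response to the empty-room recording and choose the cutoff and component count that recover it best. Field correction may help less for a broad source, so run the pilots with each projection and with neither, pooling conditions. Choose by regional signal-to-noise ratio, split-half reliability and plausible location, then freeze the settings.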